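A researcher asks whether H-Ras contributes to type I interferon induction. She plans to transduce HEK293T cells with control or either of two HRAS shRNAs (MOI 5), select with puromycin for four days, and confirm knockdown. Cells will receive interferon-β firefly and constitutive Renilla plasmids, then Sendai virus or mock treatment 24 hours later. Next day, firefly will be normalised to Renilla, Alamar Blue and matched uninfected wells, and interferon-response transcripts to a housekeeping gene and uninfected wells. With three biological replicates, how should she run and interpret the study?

Losing H-Ras could mimic an interferon defect if it left cells broadly unresponsive. That is unlikely in HEK293T cells, which retain K-Ras and N-Ras and whose proliferation is driven by viral oncoproteins. Modest differences in cell number or general expression are absorbed by Renilla, the housekeeping gene and matched uninfected wells, while Alamar Blue would reveal substantial growth loss.

She should proceed as planned, seeding equal viable numbers after selection and comparing log fold induction for each shRNA with the control across the three replicates. If both hairpins reduce reporter and transcript induction, H-Ras contributes to Sendai-triggered interferon induction in these cells. Unchanged induction despite good knockdown argues against a major contribution.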